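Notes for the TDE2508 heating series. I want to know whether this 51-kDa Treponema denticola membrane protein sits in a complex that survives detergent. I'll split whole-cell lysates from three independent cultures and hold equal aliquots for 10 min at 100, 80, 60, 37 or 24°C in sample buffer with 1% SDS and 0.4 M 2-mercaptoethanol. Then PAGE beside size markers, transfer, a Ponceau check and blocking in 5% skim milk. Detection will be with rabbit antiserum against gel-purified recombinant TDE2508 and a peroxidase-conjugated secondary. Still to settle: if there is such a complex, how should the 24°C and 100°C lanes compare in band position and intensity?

If there is a detergent-resistant complex, the 24°C lane should show a strong band or bands well above 51 kDa, with little or no monomer. The 100°C lane should show the reverse, with a strong band near 51 kDa and the upper signal faint or gone.

Some membrane complexes stay assembled in SDS until heat unfolds their subunits. As the temperature rises, signal should therefore move from the upper position to the monomer, perhaps with both present at 60 or 80°C. With 0.4 M mercaptoethanol in every tube, accessible disulfides should be reduced, so the association is probably noncovalent. Without a resistant complex, I would expect monomer in every lane, possibly running a little faster unheated if it stays folded.

Could an upper band just be something else that the antiserum recognises? The serum was raised against gel-purified recombinant protein, which limits that risk, and every lane contains the same lysate. An unrelated band would not explain why the 51-kDa signal is depleted at 24°C and returns just as the upper band disappears. That reciprocal change, repeated in three cultures with even Ponceau staining, would be good evidence that the upper band contains TDE2508.

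The intensities need not match exactly, since large complexes transfer less efficiently and may hide epitopes. I will score each temperature for upper and monomer signal, treating the complex's apparent mass as approximate and leaving its subunit composition open.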